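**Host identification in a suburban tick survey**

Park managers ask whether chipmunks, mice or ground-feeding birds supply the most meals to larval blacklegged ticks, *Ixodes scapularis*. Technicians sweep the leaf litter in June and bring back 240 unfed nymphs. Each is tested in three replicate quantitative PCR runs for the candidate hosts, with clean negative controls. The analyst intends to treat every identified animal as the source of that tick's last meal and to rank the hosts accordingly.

All of these ticks are unfed nymphs, so each has just one meal behind it. That meal was taken as a larva, and the analyst's interpretation holds.

Adults would require more caution. Their larval blood remnants can outlast two molts and appear alone or beside the nymphal host, leaving the stage of any detection unknown. Findings on this vary among laboratories, so verify it with ticks fed on known hosts before extending the survey to adults. It has no bearing on the present sample.

Proceed by combining the replicates and recording each host once per tick. Examine any nymph with multiple hosts for contamination, cross-reaction or interrupted feeding. Then calculate each host's share as its detections divided by the total detections of all hosts, making no allowance for the higher DNA content of bird blood. Report the proportion of ticks with no identification, and compare collection dates, because detectability declines with time and may do so unevenly among hosts. Present the ranking as shares of detected larval meals.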